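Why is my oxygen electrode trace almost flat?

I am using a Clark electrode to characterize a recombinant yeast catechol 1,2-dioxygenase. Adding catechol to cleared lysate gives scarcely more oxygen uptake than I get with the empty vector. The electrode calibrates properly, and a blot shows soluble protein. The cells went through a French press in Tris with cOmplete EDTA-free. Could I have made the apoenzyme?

Repeat the run with fresh, never-frozen lysate made without cOmplete. Despite the EDTA-free label, this mixture can stop nearly all turnover, so oxygen uptake suffers just as an absorbance signal would. Your trace cannot distinguish that from missing iron. Not every homolog is known to be sensitive, so press half of a new pellet with the mixture and half without. Run both promptly, because crude extract can fade even in the refrigerator. If omission restores uptake, confirm that adding the mixture back at your previous strength and exposure time reduces it. Consider apoenzyme if both halves remain inactive.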